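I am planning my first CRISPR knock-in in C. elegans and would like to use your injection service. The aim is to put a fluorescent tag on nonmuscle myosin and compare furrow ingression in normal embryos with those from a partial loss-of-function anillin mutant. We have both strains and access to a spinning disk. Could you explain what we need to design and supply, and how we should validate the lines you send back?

I can't provide injections myself, but before booking a service, check the Caenorhabditis Genetics Center, which distributes endogenously tagged NMY-2::GFP.

To make your own, tag the nmy-2 C terminus with GFP or mNeonGreen and a flexible linker. Providers usually need a guide cutting within about 10 bases of the stop codon and a repair template with silent changes that prevent recutting. Use roughly 35 base homology arms for PCR donors or 500 to 700 for plasmids. Have wild type injected, and request two independent lines.

Sequence the whole insert and both junctions, outcross twice, and check brood size, hatching and furrow localization. Then cross into your anillin mutant so both strains share one allele. Compare tagged and untagged embryos of both genotypes by DIC, because a tag harmless in wild type can change the mutant's ingression.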